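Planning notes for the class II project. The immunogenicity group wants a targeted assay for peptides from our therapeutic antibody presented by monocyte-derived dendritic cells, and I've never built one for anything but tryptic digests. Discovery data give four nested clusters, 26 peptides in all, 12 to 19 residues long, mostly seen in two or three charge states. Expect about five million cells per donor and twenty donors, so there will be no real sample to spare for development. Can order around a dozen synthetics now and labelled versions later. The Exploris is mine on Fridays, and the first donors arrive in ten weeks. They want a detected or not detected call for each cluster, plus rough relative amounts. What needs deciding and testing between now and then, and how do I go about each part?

I'll build a scheduled PRM assay around two or three peptides per cluster, developing it on synthetics and surrogate matrix.

1. This week I'll order three per cluster, favouring intense, recurrent length variants without easily modified residues. Since trimming varies between donors, I'll keep the other discovery peptides as secondary targets if cycle time allows. I'll also request HLA typing and confirm that the pull-down antibody matches the one used in discovery.

2. In weeks 2 to 4, I'll infuse the synthetics and sweep every charge state from NCE 4 to 42 in steps of 2, because tryptic defaults may not suit these peptides. When the charge exceeds the count of Arg, Lys and His, the spare proton promotes cleavage and the optimum can fall to the mid-teens, though that is less certain for peptides this long. Since a call needs several fragments, I'll pick the energy that maximises the intensity of the fifth strongest, counting only those of at least three residues. I'll keep the best precursor by LC-MS and four to six fragments, including b ions, and record reference spectra at that energy. Nested peptides share fragments, so precursor mass and retention time must distinguish them.

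3. By week 4, I'll order heavies for the best one or two per cluster, allowing a month for delivery and checking them for light contamination on arrival.

4. Weeks 5 to 7 are for dilution series in class II eluate from five million unpulsed dendritic cells, or a B cell line. I'll start with a 60 minute gradient, 60,000 resolution, 120 ms fills and 1.2 m/z isolation, aiming for eight points per peak. Recovery, detection limits and carryover all need measuring. If sensitivity falls short, I'll cut targets and lengthen fills.

5. In week 8, I'll fix the calling rules. A cluster is detected when any member shows at least four co-eluting fragments within 10 ppm, matches the reference retention time and ion ratios, and is absent from negative controls. A few common endogenous class II peptides will check the pull-down, so failed preparations are reported as not evaluable.

6. Week 9 is a full rehearsal on antibody-pulsed cells from a spare buffy coat, leaving week 10 for fixes.

For donors, I'll spike about 10 fmol of each heavy before cleanup and freeze eluates for Friday batches. Relative amounts will be light-to-heavy ratios adjusted for cell number, compared across donors within each cluster.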